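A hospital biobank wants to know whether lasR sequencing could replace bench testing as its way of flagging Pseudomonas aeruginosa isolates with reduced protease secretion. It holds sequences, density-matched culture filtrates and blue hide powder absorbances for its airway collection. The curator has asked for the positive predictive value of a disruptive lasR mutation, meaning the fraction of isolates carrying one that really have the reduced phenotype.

The usual approach counts mutants with low hide readings, but deficient isolates can read normally, which understates the predictive value.

To see how, approximate activity on a substrate as R + U, where R depends on LasR and U does not. A null mutant retains the fraction U/(R + U). Loss is obvious only when R dominates. Both terms depend on strain and substrate, so success with a reference pair cannot validate other backgrounds. A large U might explain hide powder's failures, although this is untested.

We therefore want substrates dominated by R. Casein reports several LasR-regulated proteases, and elastin mostly reports LasB. Measure clearing around filtrate disks on skim milk agar and A495 released from Elastin-Congo Red, converting both through wild-type dilution curves. Neither is guaranteed, so check separation using clinical parent and mutant pairs, and set thresholds between them while blind to sample genotype.

Count an isolate as reduced when both activities are low, whatever its hide value. Repeat ambiguous results and list persistent splits separately. The predictive value is then the number of reduced mutants divided by all mutants tested.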